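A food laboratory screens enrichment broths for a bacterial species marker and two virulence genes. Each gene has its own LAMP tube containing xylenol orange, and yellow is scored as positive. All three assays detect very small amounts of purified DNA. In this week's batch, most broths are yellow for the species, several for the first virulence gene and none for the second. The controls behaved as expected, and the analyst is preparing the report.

**1. The usual approach is to trust the controls and call every unchanged tube negative. What is its flaw?**

Yellow requires the pH to fall from about 8.5 to below 6.7, and a weak reaction can make DNA without getting there. In food extract, this can affect just one primer set, even though it performs well on purified DNA and its neighbours turn yellow.

**2. How can the analyst learn which assays to trust?**

She should spike target-free food in replicate with tenfold steps from 1 to 10,000 CFU per portion, then enrich and extract normally. For each gene, she compares colour, a gel of those tubes, and qPCR or buffered LAMP on the same extracts. A ladder without yellow shows a failed readout. Any gene with a worse limit by colour is flagged.

**3. What should happen to this week's negatives?**

Neither virulence assay is validated in food, so their negatives in species-positive broths need retesting, preferably by qPCR or buffered LAMP. Until then, they are "not detected by colour, unconfirmed".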